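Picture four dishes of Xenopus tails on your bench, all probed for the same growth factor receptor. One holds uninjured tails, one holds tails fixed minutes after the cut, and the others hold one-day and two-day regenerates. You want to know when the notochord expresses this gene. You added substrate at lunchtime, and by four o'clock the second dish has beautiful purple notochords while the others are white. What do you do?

Nearly everyone would stop all four dishes, to keep things fair. But think about how the probe gets in. In dish two, your blade opened the notochord. In dish one it was never opened, and in the regenerates, epithelium has grown across the end. You could get this picture from a gene that never changed.

So let the healed tails set your protocol. Give them fifteen minutes in proteinase K. Give them ten minutes in every wash of PBS with 0.2% Tween. Then give them about twenty-four hours in BM Purple with levamisole, unless your sense controls start coloring. Your fresh cuts may go very dark, and that's fine. Try it on spare regenerates first, from ten micrograms of enzyme per milliliter at room temperature, and make sure the blastema and its epithelium hold together.

What about dish one? Fix first, cut second. Any specific signal you uncover was there all along.

These times come from a small amount of qualitative work, and darker still needn't mean more RNA. Before you announce a rise or fall, look at a reporter or put your probe on sections.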